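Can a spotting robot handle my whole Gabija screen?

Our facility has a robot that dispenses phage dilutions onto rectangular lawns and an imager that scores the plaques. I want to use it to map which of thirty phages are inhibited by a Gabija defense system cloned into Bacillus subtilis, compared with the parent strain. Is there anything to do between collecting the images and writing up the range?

Compare plaque counts with phage multiplication in liquid for three of your phages before finalizing the range. From the images, take one that is strongly inhibited, one that is weakly inhibited and one that seems unaffected.

For each, grow three independent cultures of both strains and split them between plating and shaken broth. Infect the broth at a low dose, with 100–1000 PFU/mL as a starting point, and titer cell-free samples on the susceptible parent at 2 and 4 hours. Tune dose and timing so that control phage is multiplying well and has not topped out. Calculate parent-to-Gabija ratios for plaque counts and for multiplication, which is final titer over input.

The reason comes from BstA, which, when induced in enteric hosts like E. coli, often appears weaker on spots than in liquid. That does not establish a gap for your system, but images alone cannot exclude one.

If broth reveals clearly greater protection for any of the three, test all thirty both ways and label results by assay. If it does not, let the robot carry the screen and reserve broth for the weak or negative calls that matter most.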